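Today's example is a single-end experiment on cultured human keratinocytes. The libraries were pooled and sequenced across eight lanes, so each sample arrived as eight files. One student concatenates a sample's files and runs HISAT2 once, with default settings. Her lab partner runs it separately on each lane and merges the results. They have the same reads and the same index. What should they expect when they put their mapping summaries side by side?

You might guess that the partner gets more ambiguous reads, since each of his runs has less evidence about splicing. Expect the reverse. HISAT2 picks up junctions as it goes, and the likely effect of knowing another junction is that a read fits somewhere else as well. His eight runs each know fewer junctions, so they miss some second locations and declare those reads unique.

With single-end data, think of about half a percent more unique reads and a few percent fewer secondary alignments. Paired-end shifts tend to be roughly twice that or more. The alignment rate will hardly budge.

These are rough guides from thin evidence, so have the students check. For both counts, subtract her value from his, divide by hers, and multiply by 100. Then match unique reads by name, count changes of chromosome or position, and compare mismatch rates. His higher unique count does not show that he aligned anything better. Finally, they should choose one arrangement, preferably with few processes, and use it for every sample.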